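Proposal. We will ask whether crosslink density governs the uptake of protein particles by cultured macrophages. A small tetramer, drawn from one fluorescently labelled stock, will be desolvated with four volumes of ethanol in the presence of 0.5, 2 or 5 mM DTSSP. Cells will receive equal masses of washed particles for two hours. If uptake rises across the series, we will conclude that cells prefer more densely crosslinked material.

Review. Unequal labelling is the usual objection to such assays, and the shared stock largely answers it. My concern is that the treatment is applied while the objects are taking shape. A reagent that secures contacts within an assembly can probably also secure contacts between assemblies, so one dose alters two properties.

Here the most heavily crosslinked particles are likely to be the largest too. Size affects both settling onto cells and engulfment, so a response to diameter could be reported as a response to crosslinking.

DTSSP present during desolvation can enlarge particles as its amount increases, and it should be moved out of that step. Make one crosslinker-free batch, which should also give the smallest cores. Collect it at 15,000 × g for 15 minutes, sonicate into amine-free buffer, and divide it. Apply the three doses to those portions for an hour at 4 °C, then quench with 30 mM Tris and wash. Late crosslinking isn't guaranteed to leave size alone, and lightly fixed cores may dissolve, so measure diameter and recovery for each portion and compare uptake only where the sizes match.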